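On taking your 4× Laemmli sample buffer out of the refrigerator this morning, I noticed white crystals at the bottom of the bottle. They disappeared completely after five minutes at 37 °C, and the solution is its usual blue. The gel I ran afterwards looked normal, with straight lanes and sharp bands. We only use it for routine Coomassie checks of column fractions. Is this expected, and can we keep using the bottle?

Yes, that's expected, and you can keep using the bottle. The crystals were SDS, which readily comes out of solution in the cold at the roughly 8% found in 4× buffer. Warming to 37 °C is the standard remedy, and your normal gel shows that it's working.

Just make sure it's fully dissolved and swirled before pipetting, so that each sample gets the right amount of SDS. To skip the warming, keep a working aliquot at room temperature. If you want reducing conditions, add DTT or 2-mercaptoethanol shortly before use, since both lose strength in storage.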